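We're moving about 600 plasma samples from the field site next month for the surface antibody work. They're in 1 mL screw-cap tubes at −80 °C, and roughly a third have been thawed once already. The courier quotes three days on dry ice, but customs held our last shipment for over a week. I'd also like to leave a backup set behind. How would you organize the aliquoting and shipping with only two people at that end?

I'd thaw each sample once, split it, and send the plasma in two consignments with a courier that replenishes dry ice during customs holds. One extra thaw rarely matters for antibody binding, even for the previously thawed third, but record each tube's history.

Pre-label O-ring cryotubes and prepare box maps first. Thaw 25 to 50 samples at a time on wet ice, mix, spin briefly and transfer two aliquots of 100 to 200 µL, leaving the original as the backup. Have one person pipette while the other checks identities and refreezes. At 100 samples daily, allow six working days. If duplicate tubes already exist, simply separate them frozen.

Send one aliquot of every sample first, and release the second set only after it arrives. If labour or money is tight, one aliquot and one shipment will do, since the originals stay safe.

Pack for at least two weeks including top-ups, typically starting with 20 to 25 kg of dry ice per well-insulated shipper, and include a temperature logger. Get replenishment confirmed in writing. If that's impossible, use a liquid nitrogen dry shipper with sufficient hold time.

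Have a broker check permits and classification beforehand, usually UN3373 or exempt human specimen, plus UN1845 for dry ice. Dispatch on a Monday, clear of holidays at either end.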